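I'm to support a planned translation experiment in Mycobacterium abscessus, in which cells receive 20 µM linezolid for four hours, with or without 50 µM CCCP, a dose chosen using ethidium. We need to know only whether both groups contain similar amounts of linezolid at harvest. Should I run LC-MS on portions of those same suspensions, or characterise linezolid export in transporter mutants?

A dose chosen with a dye is being applied to a drug, which makes me pause. An inhibitor can shift one substrate and leave another unmoved, for reasons that aren't settled. CCCP can do just that with ethidium and linezolid, even though genetics implicates a pump from a proton-driven family. Anyone using a flat linezolid result to classify the pump would be misled.

That error, though, needs an inference from drug content to mechanism, and I'm making none. CCCP may well fail to reveal efflux in our suspensions. If so, the groups really do hold similar amounts of drug, which is all we asked. Mutants would answer a different question.

I'll sample both groups at harvest, wash twice in the cold, and compare normalised linezolid signals across biological replicates.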